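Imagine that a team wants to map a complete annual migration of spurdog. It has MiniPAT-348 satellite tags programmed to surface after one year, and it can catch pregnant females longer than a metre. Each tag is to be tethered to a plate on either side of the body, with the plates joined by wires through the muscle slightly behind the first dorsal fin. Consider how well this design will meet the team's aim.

Question 1. How much of the migration should the team expect to record?

It should plan on little more than half for most sharks. Wires at that site can migrate out of the tissue, releasing tag, harness and plates together at around six to seven months.

Question 2. What should it do differently?

It should shift the plates forward to sit below the fin, where they can hold for a year. After studying the anatomy in a carcass of matching size, the tagger passes the front needle across the body through the cartilage at the start of the first dorsal spine, avoiding the vertebral column. The second needle goes through the muscle behind, and the wire is drawn through and the plates secured.

Question 3. What if the team also wants to tag 80 cm females?

The forward site is unproven at that size, so the team should pilot it and retrieve any early tags. If the tags last to term, it can continue. If they detach with plates and wire intact, it should recheck the wire path and schedule release ahead of the earliest losses.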